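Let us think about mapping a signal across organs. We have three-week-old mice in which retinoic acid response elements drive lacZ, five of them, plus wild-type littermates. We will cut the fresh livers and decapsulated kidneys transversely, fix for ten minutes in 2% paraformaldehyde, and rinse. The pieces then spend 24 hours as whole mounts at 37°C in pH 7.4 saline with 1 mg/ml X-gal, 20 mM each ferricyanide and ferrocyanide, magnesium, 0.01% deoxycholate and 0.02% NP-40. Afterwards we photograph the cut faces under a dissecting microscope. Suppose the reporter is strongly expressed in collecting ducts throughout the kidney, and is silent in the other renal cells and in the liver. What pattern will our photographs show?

The first thing to compare is how far the reagents travel with how deep the camera sees. Ten minutes of fixation acts mainly on the outer few hundred micrometres at most, and X-gal may stain only roughly a few hundred micrometres to a millimetre inward, particularly where active ducts consume it. The core of a piece several millimetres thick could therefore stay pale. However, you cut before staining and photograph that same face, so the ducts you see have direct access to the solution.

Supply also looks ample. X-gal at 1 mg/ml is about 2.4 mM, or 2.4 µmol per millilitre, whereas visibly colouring the surface ducts should need roughly tens of nanomoles. Ferricyanide is in about eightfold excess and promotes rapid local precipitation. Strongly expressing ducts may saturate in colour over 24 hours, obscuring differences in intensity while preserving their location.

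Kidney also has endogenous lysosomal β-galactosidase, which could tint the cortex during a long incubation. It works best near pH 4–5, so at 7.4 it should be faint beside a strong reporter, and your wild-type littermates will show its extent.

Your photographs should show the collecting duct pattern: intense blue in the papilla and inner medulla, where the ducts converge and may merge visually, with radial streaks through the outer medulla and sparser streaks or dots in the cortex. Cuts that miss the papilla will show less central blue. The livers and wild-type kidneys should remain essentially unstained, with at most a faint background.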